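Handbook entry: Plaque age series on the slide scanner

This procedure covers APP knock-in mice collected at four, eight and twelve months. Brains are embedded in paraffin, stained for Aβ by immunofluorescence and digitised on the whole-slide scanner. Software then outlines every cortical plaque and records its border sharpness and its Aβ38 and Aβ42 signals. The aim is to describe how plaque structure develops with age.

Fix these brains in Bouin's or Davidson's fluid. Paraformaldehyde (PFA) followed by formic acid can blur knock-in plaques and smear or hide Aβ38, even though human plaques tolerate similar treatment. The scanner will record that haze as structure.

1. Prepare the fixative. For Bouin's, mix saturated aqueous picric acid, 37% formaldehyde and glacial acetic acid at 15:5:1. Picric acid is explosive when dry. For Davidson's, mix 37% formaldehyde, 95% ethanol, glacial acetic acid and water at 2:3:1:3. Buffered formalin probably shares PFA's problem.
2. Perfuse with saline or PBS and immerse immediately for one day, starting with twenty tissue volumes at room temperature. Set aside any tissue for nucleic acid work first, because acidic fixatives compromise it.
3. Put one hemisphere from a few animals in PFA. This separates fixation effects from differences between mice.
4. Process through 70%, 80% and 90% ethanol, three changes of absolute ethanol and three of xylene, for one hour each, to dehydrate and clear. Embed and cut at about 6 µm.
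5. Dewax and apply 98% formic acid for four minutes. Citrate autoclaving is a poor substitute, since in NL-G-F it barely reveals Aβ42 and leaves PFA-fixed Aβ38 hazy.
6. Stain with an N-terminal Aβ antibody, and double-label Aβ38 and Aβ42. Aβ42 alone changes little and can conceal the problem.
7. Scan paired hemispheres at identical settings, comparing edges and Aβ38. Features that change with fixative should not be read as biology.
8. Confirm dense cores with thioflavin S on adjacent sections without formic acid, for a check independent of retrieval.

Report diffuseness or missing Aβ38 in PFA-only material as possibly artefactual. The evidence is qualitative immunofluorescence from NL-G-F and NL-F mice aged 4 to 12 months, with Davidson's tested only in NL-G-F. The mechanism is unproven, so pilot other models and antigens.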